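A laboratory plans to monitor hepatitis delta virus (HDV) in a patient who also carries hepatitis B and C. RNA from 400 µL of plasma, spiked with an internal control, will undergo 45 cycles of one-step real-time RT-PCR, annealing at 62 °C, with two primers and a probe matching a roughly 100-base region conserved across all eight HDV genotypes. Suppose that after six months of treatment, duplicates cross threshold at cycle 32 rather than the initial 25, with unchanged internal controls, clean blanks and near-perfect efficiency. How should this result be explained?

With near-perfect efficiency, each cycle represents a doubling, so a seven-cycle delay means about 128 times less template. The unchanged internal control argues against inhibition or poor extraction, and the clean blanks argue against contamination.

In a coinfected patient, it is fair to ask whether hepatitis B or C could supply the signal. That would require both primers and the probe to recognise a short stretch of the wrong genome at 62 °C. HDV borrows its envelope from hepatitis B, but its genome is unrelated to either virus, so this is very unlikely.

A new mutation under a primer could also delay amplification without affecting the control. However, a seven-cycle shift would need a severe mismatch to take over the viral population in a region conserved across all eight genotypes, which is far less likely than a response to treatment.

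The result is best explained by a real fall in plasma HDV RNA of roughly 130-fold, or 2.1 log10, leaving just under 1% of baseline. This is consistent with a virological response, at about the usual 2-log threshold. RNA remains detectable, so the infection has not cleared and monitoring should continue.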